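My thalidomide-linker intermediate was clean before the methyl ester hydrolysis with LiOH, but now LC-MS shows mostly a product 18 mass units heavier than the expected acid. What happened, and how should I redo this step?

The LiOH almost certainly cleaved your ester and also opened one of the imide rings, adding water to give the extra 18 mass units. Both the phthalimide and the glutarimide hydrolyze readily in hydroxide, so you may have several isomers. Colder or shorter LiOH treatment rarely gives useful selectivity, and base also racemizes the stereocenter.

To confirm, run negative mode, where an ammonium adduct would disappear but a ring-opened product will still be 18 heavy. In DMSO-d6, loss of the NH near 11.1 ppm indicates glutarimide opening, while a shifted aromatic pattern and a new amide doublet point to the phthalimide.

I'd remake the intermediate as the tert-butyl ester, since both rings tolerate acid well:

1. Install the tert-butyl ester version of your linker using the same chemistry as before.
2. Stir it at about 0.1 M in 25 to 50% TFA in dichloromethane at room temperature, following by LC-MS. One to three hours is typical.
3. Concentrate and co-evaporate three times with toluene, because residual TFA interferes with amide coupling. Skip the basic wash and avoid methanol, which can remake the ester.
4. Use the acid directly, or purify by reverse phase with 0.1% formic acid.

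If you have precious methyl ester left, try 3 to 5 equivalents of trimethyltin hydroxide in 1,2-dichloroethane at 70 to 80 °C on a few milligrams first. It is much milder, though imide survival needs checking, and it is highly toxic and must be thoroughly removed before cell assays.

If your molecule is acid-sensitive, use a benzyl ester and hydrogenolysis, provided it has no alkyne or other reducible group. Alternatively, couple the linker to your target ligand first and attach the thalidomide portion last.

I wouldn't spend time reclosing the opened batch unless it is irreplaceable. For the next coupling, HATU with about 3 equivalents of DIPEA in dry DMF is normally fine, followed by a prompt neutral or mildly acidic workup.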